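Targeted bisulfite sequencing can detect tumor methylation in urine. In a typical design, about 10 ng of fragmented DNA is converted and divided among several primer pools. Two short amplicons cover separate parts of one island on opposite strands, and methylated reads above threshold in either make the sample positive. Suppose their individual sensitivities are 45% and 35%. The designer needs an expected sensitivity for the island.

Quoting 45% assumes that the weaker amplicon finds nobody new. However, each samples different scarce templates, and deeper sequencing cannot recover absent ones, so they often detect different patients. Start from independence by adding the rates and subtracting their product, giving 64%. Allow for shared shedding by retaining about 0.7 of the gain over the better amplicon, giving roughly 58%. Repeat this for controls, whose false positives also build up. The factor is tentative and borrowed from methylation-specific PCR, so verify it against paired amplicon calls in patient specimens.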